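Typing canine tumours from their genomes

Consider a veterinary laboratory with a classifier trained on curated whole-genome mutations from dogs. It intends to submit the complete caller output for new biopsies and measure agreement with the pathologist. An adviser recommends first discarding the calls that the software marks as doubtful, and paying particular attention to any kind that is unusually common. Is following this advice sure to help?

Unfiltered calls substantially reduce the accuracy of human whole-genome tumour classifiers, whether they are attention networks, count-based networks or random forests. In that setting the answer is yes: filtering helps. For one attention network and pipeline, deleting only false thymine-to-guanine changes in guanine repeats recovers about four-fifths of the loss, although every other failed call remains. Treating such a loss as scattered noise would miss its main source.

That recovery is not established for dogs, where the pipeline may have another dominant artefact or none. The laboratory should therefore measure it:

1. Freeze the model and score the same diagnosed biopsies with unfiltered and fully filtered calls.
2. Identify the substitution and context most inflated relative to the training set.
3. Remove only that class's failed calls from the unfiltered data and score again.

If this closes most of the gap, those calls should always be excluded. Otherwise, try other classes before settling on diffuse noise. Full filtering can add about five percentage points even when one artefact dominates, so use it for every reported diagnosis.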